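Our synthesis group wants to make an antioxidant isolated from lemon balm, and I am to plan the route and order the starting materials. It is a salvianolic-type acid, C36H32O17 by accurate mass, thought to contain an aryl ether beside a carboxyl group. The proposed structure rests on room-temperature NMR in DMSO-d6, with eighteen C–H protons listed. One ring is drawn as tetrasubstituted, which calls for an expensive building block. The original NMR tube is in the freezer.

The first thing to do is thaw that tube, take a fresh proton spectrum, add a few microlitres of D2O and count the C–H signals again. I want to see whether anything grows out of the baseline as the OH and COOH peaks disappear. Any new broad aromatic or oxymethine peak must be included.

My whole route depends on this. With such acids, DMSO-d6 gives only a minimum count, because individual signals can be too broad to see in an otherwise sharp spectrum. If the expensive ring has an unseen isolated proton, it is really 1,2,4-trisubstituted, and we would spend months making the wrong molecule. Room-temperature carbon and HSQC data offer no protection, as the same site can be invisible there.

With both spectra integrated against a sharp one-proton peak, I will calculate missing H as 32 minus observed C–H minus exchangeable H. I cannot borrow the hydroxyl count from the drawing, since the drawing is what I am testing. I will also inspect the doubtful ring for splittings of about 8 and 2 Hz on one signal, which would imply a meta partner.

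Should any carbons or cross-peaks remain unaccounted for, I will book HSQC and HMBC at about 328 K and take the carbon shifts from those maps. Methanol-d4 and acetone-d6 are my fallbacks for stubborn broadening. The D2O amount and temperature rest on little published experience, so I will adjust them for the most complete spectrum.

After that I can assign the substitution and rebuild the connections by HMBC, turning to NOESY if nothing correlates across the ether. A recovered proton could be the very one that locates the linkage. The order can go out when the formula balances and no coupling lacks a partner.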